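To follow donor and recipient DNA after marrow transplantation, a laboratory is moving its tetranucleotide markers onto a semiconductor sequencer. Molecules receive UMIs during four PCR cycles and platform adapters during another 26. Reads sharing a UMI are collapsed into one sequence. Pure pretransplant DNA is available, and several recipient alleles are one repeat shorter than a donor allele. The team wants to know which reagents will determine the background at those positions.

Follow one molecule. During copying, the new strand can slip and lose a repeat. If that happens during barcoding, every descendant bearing that UMI may be short. If it happens during adapter PCR, correct relatives usually outvote it.

Let b be the fraction of tagged molecules already shortened, a the fraction shortened later, and q the small share of that later error surviving the vote. For small rates, raw stutter is approximately b + a, and consensus stutter is approximately b + qa. Deeper sequencing cannot remove b, whichever instrument reads the library.

Nor can b be deduced from cycle counts or specifications. The barcoding enzyme can influence even raw stutter more than the adapter enzyme. SuperFi II can give about twice the stutter of Phusion Hot Start II, before and after consensus, although both proofread and carry DNA-binding domains. That estimate has a narrow basis and needs checking on this platform.

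The procedure follows. Fix the adapter enzyme and vary the barcoding enzyme on pretransplant DNA, starting with Phusion. At each locus, divide n−1 reads by all assigned reads, then repeat using consensuses from families of three or more. Choose a low-stutter enzyme with adequate on-target yield, tune the adapter enzyme next, and measure the final background.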